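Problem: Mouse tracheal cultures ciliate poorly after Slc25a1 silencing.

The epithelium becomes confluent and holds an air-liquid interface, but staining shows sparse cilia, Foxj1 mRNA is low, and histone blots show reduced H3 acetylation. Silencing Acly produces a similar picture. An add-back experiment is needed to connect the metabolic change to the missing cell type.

The usual add-back is acetate with extra ACSS2, which assumes that acetyl-CoA from any source will serve. In human airway cells short of citrate export, ACSS2 lifts total acetyl-CoA, yet pairing it with acetate can suppress ciliation further. Whether mouse cells behave alike needs checking.

Remedy: Resupply citrate. Check Slc13a5 expression and introduce this uptake transporter if it is missing. Culture with and without citrate, and verify that intracellular citrate increases. Even partial recovery is informative. Also compare silencing-resistant wild-type and transport-dead carriers at matched protein levels.

Verification: Assay Foxj1 promoter accessibility and H3K27 acetylation shortly after airlift, then count ciliated and goblet cells in mature cultures. A whole-cell acetyl-CoA value cannot establish rescue.

If acetate has already failed: Keep the acetyl-CoA hypothesis open. Check the medium's own acetate, then vary ACSS2 and acetate independently in control and silenced cultures to expose harm from the treatment. Alongside citrate rescue and the Acly phenotype, that failure supports reliance on the citrate route.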